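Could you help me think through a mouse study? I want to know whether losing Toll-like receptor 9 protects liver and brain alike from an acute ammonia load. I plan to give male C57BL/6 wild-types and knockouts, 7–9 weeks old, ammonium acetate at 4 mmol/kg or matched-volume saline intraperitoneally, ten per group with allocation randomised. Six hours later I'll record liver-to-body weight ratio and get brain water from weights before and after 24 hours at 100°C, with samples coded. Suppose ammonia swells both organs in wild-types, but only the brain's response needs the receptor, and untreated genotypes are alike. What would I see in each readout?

I picture the mouse just after injection. Within minutes, ammonia crosses the peritoneum into portal blood, and some escapes the liver and reaches the brain. Astrocytes convert it to glutamine and take up water, and the animal may become briefly lethargic. Over roughly the next hour or two, blood ammonia falls towards normal.

That makes me wonder whether anything remains at six hours. I would be measuring the aftermath of a pulse, so the changes may be modest. Still, cellular and inflammatory responses can outlast their trigger, and the supposed swelling need not depend on ammonia staying high.

Could the mouse be responding to acetate or pH instead? It receives only about 0.1 mmol of a nearly neutral salt, and its tissues rapidly oxidise acetate. For that to mislead me, a brief load of ordinary fuel would have to swell organs for hours, which seems unlikely. Sodium acetate would tighten the attribution, but I would not change my prediction.

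After death, the brain starts losing water to the air, and a few milligrams matter. Prompt weighing in a covered vessel keeps this small, and coded samples give it no reason to favour one group.

I therefore expect both saline groups to match, with brain water at roughly 78%. Ammonia should raise brain water in wild-types, perhaps by up to a percentage point, while knockouts stay near baseline. Liver-to-body weight ratio should rise similarly in both genotypes. That gives a genotype-by-treatment interaction for brain and only a treatment effect for liver, so losing the receptor protects the brain alone.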